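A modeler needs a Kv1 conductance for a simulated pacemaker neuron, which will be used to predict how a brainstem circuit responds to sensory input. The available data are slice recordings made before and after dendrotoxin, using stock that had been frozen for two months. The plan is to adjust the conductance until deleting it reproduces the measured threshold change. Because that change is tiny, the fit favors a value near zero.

To first order, the measured fall equals fT − D, where f is the fraction blocked, T is the fall under full block, and D is the rise caused by depolarization. The fit assumes f = 1 and D = 0. Yet frozen dendrotoxin may weaken within weeks, reducing f. Beyond about four weeks, a tentative limit, verify the batch on a known responder or record again with fresh toxin. Since T may be merely 1.5 to 4 mV, minimize D by injecting current to match interspike voltages. Only then fit the conductance.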